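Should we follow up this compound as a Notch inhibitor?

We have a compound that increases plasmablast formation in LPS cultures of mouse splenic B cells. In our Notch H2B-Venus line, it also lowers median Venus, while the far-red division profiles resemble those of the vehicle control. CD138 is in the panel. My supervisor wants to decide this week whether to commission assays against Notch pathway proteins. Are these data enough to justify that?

Hold the order until you have compared compound and vehicle at the same division number and the same CD138 level. Cells further toward the plasma cell state are more often Venus-low even after equal numbers of divisions. Anything that promotes differentiation could therefore lower your median without acting on Notch.

1. Examine Venus in each subset before stimulation. Where there are two peaks, gate at the valley and report the dim percentage and bright median separately. Expect about half of marginal zone cells to be dim. They still express high Hes1 and appear more primed to differentiate, so your compound might simply favor them.

2. Plot Venus against the division dye after stimulation. Most cells should fade with division, with a small group remaining bright.

3. Within one dye peak, make CD138 bins and calculate the Venus-low fraction in each, using identical gates for both treatments. This matters most. Expect the fraction to rise with CD138. If the treatment curves overlap, a shift in differentiation could account for your result. If treated cells are dimmer within bins, there is something more to investigate.

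4. Sort bright and dim fractions and measure Hes1 or Dtx1. High expression in dim cells warns against calling them unsignaled, but does not prove active signaling, because other pathways regulate these genes. Notch2 and its targets also decline in plasma cells, so real shutdown can accompany differentiation without direct inhibition.

5. Culture sorted bright and dim founders separately, with and without compound. Dilution predicts F0/2^n, where F0 is starting background-subtracted fluorescence and n is division number. Background-subtracted values below that suggest extra loss, and values above it suggest new synthesis. Use only generations predicted to stay above background.

The last step is a proposed control, and faster degradation or chromatin reorganization remains unproven. The underlying evidence is correlative and from one reporter line, so use your vehicle wells to establish how large the effect is.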